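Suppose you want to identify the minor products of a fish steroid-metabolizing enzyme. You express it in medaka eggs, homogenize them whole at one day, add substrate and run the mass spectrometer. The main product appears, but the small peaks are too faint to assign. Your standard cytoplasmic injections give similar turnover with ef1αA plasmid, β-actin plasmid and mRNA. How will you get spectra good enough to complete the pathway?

Start by making more enzyme per egg. You were taught to avoid the yolk because its contents reach the embryo poorly, but a homogenate includes everything. So put 2–4 nL straight into the one-cell egg's yolk, using 10 ng/µL ef1αA Ds plasmid and 100 ng/µL Ac mRNA. You sacrifice some additional eggs for approximately 3.5-fold higher activity. Remember the pairing, because β-actin and mRNA won't reward that move, however equal they seemed before. Evidence across proteins is thin, so check turnover from each site before booking the spectrometer.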